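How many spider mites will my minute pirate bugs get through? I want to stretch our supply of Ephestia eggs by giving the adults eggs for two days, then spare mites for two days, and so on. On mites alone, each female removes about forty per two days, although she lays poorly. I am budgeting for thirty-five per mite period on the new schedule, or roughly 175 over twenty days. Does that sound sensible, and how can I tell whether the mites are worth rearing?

I would expect nearer sixty in total. Your forty describes females that are permanently short of good food. One that has just filled up on eggs can apparently live off reserves for two days, and may leave most mites alone even though they are her only option. Here is how to plan it.

1. Compare egg laying on mites alone and on Ephestia alone. A severalfold advantage for Ephestia points to a large drop in mite feeding.

2. Multiply your baseline, B, by a factor r to predict consumption per mite period. Try 0.3 for two-day alternation, giving twelve mites, or 0.1 if you serve both foods together, giving four. Provide a surplus, and size the mite culture for the number you put in.

3. Multiply r by the fraction of time mites are available. Here, 0.3 × 0.5 is 15% of the 400 that a mite-only female would take in twenty days, which makes sixty.

4. Set up mites alone, eggs alone, no prey, eggs alternating with mites, and eggs alternating with no prey. Begin half the alternating dishes in each phase. The last two treatments answer your second question. If survival and laying are about the same, the mites add little nutrition and the eggs are carrying the bugs through.

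5. Run this as a pilot for several cycles. Give every mite treatment the same number, perhaps sixty per period, count live mites at each swap, and note any dead bugs. Mites wander and die unaided, so subtract the losses from dishes without predators. Divide corrected consumption per mite period under alternation by that on mites alone to get your own r.

Do run the pilot, because the suggested factors have a narrow basis and may not transfer to mites. Expect a smaller drop if you lengthen the gaps, if the foods are close in quality, or if your bugs favour mites or carry small reserves.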